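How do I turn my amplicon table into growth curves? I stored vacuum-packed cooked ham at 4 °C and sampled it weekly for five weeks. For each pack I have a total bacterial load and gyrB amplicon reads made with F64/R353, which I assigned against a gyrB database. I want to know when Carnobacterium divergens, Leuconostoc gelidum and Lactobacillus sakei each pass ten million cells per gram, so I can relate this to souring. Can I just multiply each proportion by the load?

Yes, but rebuild the proportions first. These primers also copy parE, a paralogue of gyrB, and it supplies roughly 70–95% of Carnobacterium reads and 60–90% of Leuconostoc reads, against about 30% for L. sakei. Your database leaves those reads out. The first two species would seem to cross your threshold late or never, and L. sakei could take undeserved blame for the souring.

Reassign the reads against both genes, using several genomes per species trimmed to the amplicon. Then calculate:

Species load = total load × (species gyrB reads + species parE reads) / (all gyrB and parE reads in that pack).

Do not halve the sum. Counting both genes does not appear to inflate these species, whereas omitting parE removes most of their signal.

The curves will still be semiquantitative, and Leuconostoc can remain low even after summing. Before quoting crossing dates, run a mock community and species-specific qPCR on some packs. Regress your loads against the qPCR values on log scales, and check each species for a consistent offset.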